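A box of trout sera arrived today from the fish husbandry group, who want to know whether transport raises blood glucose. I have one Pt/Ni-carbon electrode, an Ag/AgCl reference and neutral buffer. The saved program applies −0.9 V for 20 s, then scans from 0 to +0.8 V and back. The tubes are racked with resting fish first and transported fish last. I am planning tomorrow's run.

If the electrode weakens as I work along the rack, I could erase a real rise. Shuffling the tubes will spread that error, but I also need to limit it.

What gets left behind? The platinum is mostly a hydroxide source. Glucose reacts on NiOOH, giving a lactone that hydrolyzes to gluconate, and that anion plausibly sticks to oxidized nickel. This would explain why resting at 0 or +0.2 V harms reuse. The existing −0.9 V step looks as though it should clear the surface, yet it doesn't prevent the decline.

So I'll append a minute at −0.2 V to every scan, in the same unstirred liquid, and only then change samples. I'll condition with five buffer cycles and dilute the sera fivefold, since neat serum can read far too low.

I can't assume that this hold is optimal for my electrode. Before using any serum, I'll prepare spares and repeat my top standard with no hold and with holds around −0.2 V, looking for the flattest raw currents. Blanks and spiked trout serum come next.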